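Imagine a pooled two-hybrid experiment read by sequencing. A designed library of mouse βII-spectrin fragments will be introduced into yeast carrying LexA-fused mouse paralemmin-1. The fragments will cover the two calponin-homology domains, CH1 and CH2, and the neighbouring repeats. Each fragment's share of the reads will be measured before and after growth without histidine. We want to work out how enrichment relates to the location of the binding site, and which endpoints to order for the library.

Start with what produces a read. A fragment's enrichment is its share of reads after selection divided by its share before. That ratio rises with yeast growth, which depends on reporter activation by the whole fusion. A fragment can therefore contain the site and still enrich poorly, if it also carries something that suppresses the signal.

Now suppose that every endpoint lies between domains. Each fragment containing CH2 then contains its first helix, and no depth of sequencing can separate their contributions. For this pair, that matters: 1–411 gives no signal, 169–411 without CH1 gives a weak one, and 185–411 without the helix gives a strong one. The helix possibly helps mask the site, but the design does not depend on that explanation. It follows in six steps.

1. Mark helices as well as domains, and order a start at 185 beside the start at 169. This is the change that makes the main difference.
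2. Hold the other end fixed within each comparison. The helix's effect depends on context, since 169–308 keeps it, lacks most of the first repeat and gives a partial signal.
3. Select the same pool with empty bait vector, and discard fragments that grow there, because their growth does not require paralemmin-1.
4. Select at several concentrations of 3-aminotriazole, because mild selection can let weak and strong preys grow alike.
5. Plot enrichment against starting residue. If random fragments are included and many positives never extend past a certain residue, compare preys starting on either side of it.
6. Retest the matched preys individually and blot them, since DNA counts do not measure protein. If the whole-CH2 prey is scarce, fix its expression before claiming inhibition.

Order the library with 185–411 as the reference for mapping, 169–411 as its matched partner and 231–349 as a shorter prey that works almost as well.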